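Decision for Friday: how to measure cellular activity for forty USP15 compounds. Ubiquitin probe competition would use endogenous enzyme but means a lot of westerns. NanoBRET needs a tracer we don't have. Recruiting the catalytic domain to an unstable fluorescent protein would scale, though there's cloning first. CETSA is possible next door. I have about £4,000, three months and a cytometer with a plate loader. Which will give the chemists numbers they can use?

Go with the recruited reporter, backed by probe competition, since it gives forty dose responses on equipment you already have.

1. Spend month one building active and catalytically dead USP15 fusions with a ubiquitin-dependent GFP reporter and a second colour for normalization. Use a weakened nanobody (vhhGFP4 R35Q), since tight tethering can stabilize GFP without catalysis and hide inhibition. USP15 may need different tuning, so try E103Q separately and require at least threefold between active and dead.
2. In month two, run eight threefold dilutions from 30 µM overnight, three times, counterscreening against an unrelated DUB.
3. In month three, check six compounds spanning the potency range by probe competition on endogenous USP15.

Allow roughly £800, £1,700 and £1,000 respectively, leaving £500 spare. Before Friday, confirm that the compounds inhibit the isolated catalytic domain, and otherwise use full-length enzyme. If there's no window by week five, run probe competition at one concentration and titrate the best. Tracer development is too slow, and CETSA also means westerns.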